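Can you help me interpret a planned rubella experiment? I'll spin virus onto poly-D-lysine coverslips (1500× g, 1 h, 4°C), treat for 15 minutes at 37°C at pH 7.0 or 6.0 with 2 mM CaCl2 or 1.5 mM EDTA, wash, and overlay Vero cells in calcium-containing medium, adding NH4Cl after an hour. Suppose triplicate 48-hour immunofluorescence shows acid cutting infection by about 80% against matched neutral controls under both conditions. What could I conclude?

I'll follow the virus from the coverslip to the stained cell. Spinning happens before treatment, so all groups start with the same deposit. During treatment, a particle can stay infectious, become inactivated or detach, and the last two look identical in the final count.

Could pH 6 wash off four-fifths of the virus? Polylysine is essentially fully charged at both pH values. The virion loses a little negative charge, but it is held by many contacts, and acid-exposed fusion loops should if anything make it stickier. Loss on that scale seems unlikely, though measuring retained antigen or RNA would check it. Any loss from warmth or EDTA alone is covered by the matched neutral controls.

Next I wonder whether the EDTA arm really lacks calcium, since chelation weakens in acid. At pH 6 its apparent dissociation constant is still roughly micromolar, so 1.5 mM EDTA leaves very little free calcium from trace contamination. Calcium returns with the overlay, but by then the acid has been washed away. That restoration lets surviving particles enter normally, and NH4Cl then limits spread equally in all groups. The count should therefore track the infectivity left after treatment.

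I would conclude that 15 minutes at pH 6 inactivates about 80% of the virus in the absence of target membranes, and that this doesn't require calcium. The likeliest explanation is that acid triggers premature, irreversible rearrangement of E1 with or without calcium. That is compatible with calcium being needed for membrane insertion and productive fusion, which this experiment doesn't test. With a single time point, I wouldn't claim that the inactivation rates are identical.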